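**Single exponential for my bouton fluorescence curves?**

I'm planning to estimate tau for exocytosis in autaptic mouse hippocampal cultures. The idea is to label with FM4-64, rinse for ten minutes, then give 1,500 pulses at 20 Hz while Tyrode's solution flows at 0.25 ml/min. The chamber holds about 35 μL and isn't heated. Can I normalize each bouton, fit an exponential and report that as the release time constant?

**Best answer:** Nearly everyone starts by fitting the decay in plain Tyrode's, trusting the flow to carry off released dye. That tau may partly reflect dye removal. In a setup like yours, adding the cyclodextrin scavenger Captisol makes FM4-64 fade faster, as fast as FM2-10, which comes off membranes much more easily. That's a qualitative match between curves, and not every lab sees the same thing, so try it yourself first.

Alternate coverslips among four groups: FM4-64 (load at 15 μM) and FM2-10 (100 μM, with its own filter set), each with either no scavenger or 1 mM Captisol. The important bit is that Captisol stays in during stimulation as well as the rinse. Compare fractional loss over time using your usual train.

If there's no difference anywhere, your original plan is fine. If FM2-10 stays ahead with Captisol, clearance needs more work. If Captisol hurries both dyes along, it may be changing release, so cross-check with pHluorin. If only FM4-64 speeds up, and it meets FM2-10, collect all your taus with Captisol flowing.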